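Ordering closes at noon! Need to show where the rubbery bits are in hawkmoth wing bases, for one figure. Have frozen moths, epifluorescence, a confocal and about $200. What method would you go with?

I'd image the autofluorescence of resilin, the rubbery protein, on your confocal. It glows blue under UV or violet light without staining, and frozen moths work well. Before noon, order only what you lack: glycerol, PBS, cavity slides, No. 1.5 coverslips and fine forceps, which should fit your budget.

- Thaw a moth, cut out the wing base with a little thorax attached, and brush off all the scales, since they fluoresce and hide the hinge.
- Remove the muscle under PBS and mount in glycerol, with spacers to prevent crushing. Skip fixatives, especially glutaraldehyde, which adds its own fluorescence.
- Find the blue patches using the epifluorescence DAPI filter.
- Take a confocal stack at 10x, exciting at 405 nm and collecting about 420 to 480 nm. Add sequential tracks at 488 nm (collect 500 to 550) and 561 nm (collect above 570) to show the surrounding cuticle.
- Make a maximum intensity projection. Resilin-rich areas should look blue, and harder cuticle green to red.

Blue fluorescence alone isn't proof, since chitinous cuticle can also glow blue at 405 nm, so check a spare hinge under UV in buffer at about pH 3, then pH 9. Resilin should dim in acid and brighten again in alkali. Add pH strips to the order if you need them, and caption the regions as "putative resilin".

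If your confocal lacks a 405 nm laser, or the hinge is too thick, use focus-stacked epifluorescence images beside a reflected-light view. That is enough for one figure, and UV excites resilin better anyway. If the blue is ambiguous, dilute toluidine blue gives a cheap supporting stain, but use it last because it interferes with fluorescence. Acridine Orange (excite at 488 nm, collect 520 to 580) is a fluorescent alternative for thick parts. It marks resilin in froghoppers and planthoppers but isn't specific, so in moths check it against UV photographs taken before staining.

Pose the wing before mounting, and try one spread and one folded, as the hard plates can hide the elastic parts.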